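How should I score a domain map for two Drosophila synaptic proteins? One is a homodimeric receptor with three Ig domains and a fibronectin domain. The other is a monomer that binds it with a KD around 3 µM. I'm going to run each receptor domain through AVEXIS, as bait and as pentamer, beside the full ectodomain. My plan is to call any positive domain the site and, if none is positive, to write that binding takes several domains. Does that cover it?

Writing "binding takes several domains" could give a composite site to a receptor that needs just one. A domain cut from a homodimer can fail in AVEXIS both ways round and still show roughly full affinity when immobilised for surface plasmon resonance (SPR). Nobody knows how widespread this is, so check your fly fragments by SPR, negatives included.

Put the receptor pieces on the chip and flow the monomer. Capture about 150 response units of biotinylated tag on streptavidin as a reference, with equimolar amounts of each domain and the full ectodomain in other cells (150 × construct mass / tag mass). Inject freshly gel-filtered partner from 0.3 to 30 µM at 20 µl/min. Regenerate between injections and make sure duplicates match. Subtract the reference, then fit the plateaus to R = Rmax × C / (KD + C), with C the partner concentration.

If even the ectodomain is silent, troubleshoot the assay. If nothing else binds, load more fragment and look at folding before cloning pairs or forced dimers. If a domain saturates at about the ectodomain's affinity, report it as the main site, whatever its wells showed.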